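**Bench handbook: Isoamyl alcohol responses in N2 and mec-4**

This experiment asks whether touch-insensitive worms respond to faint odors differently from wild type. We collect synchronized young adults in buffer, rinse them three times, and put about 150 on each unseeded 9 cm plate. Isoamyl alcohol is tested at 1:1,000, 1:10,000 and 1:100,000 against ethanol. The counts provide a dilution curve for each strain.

The natural first attempt is to add odorant at plating and ignore worms left at the origin. However, rinsed mec-4 worms clump for about 15 minutes, so even those that leave encounter an aged gradient. Use this schedule for both strains.

1. Center the worms on plates free of odorant and azide, and wick away the buffer so they can crawl.
2. **Wait 15 minutes and confirm dispersal.** This equalizes the start. If either strain needs longer, extend the wait for both.
3. Spot 1 µL of odorant opposite 1 µL of ethanol to start the gradient.
4. After 5 more minutes, add 1 µL of 1 M sodium azide per spot. Azide present from the outset could catch wanderers before any odor exists.
5. Leave for 2.5 hours at 20°C, since slow worms need time and warmth alters results.
6. Count paralyzed worms in one field per spot and calculate (odor − control) / (odor + control). Counting other worms penalizes slowness.
7. Record the fraction trapped and check that ethanol-only plates score near zero, to expose sparse counts or side bias.

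These timings reflect experience with one allele and have not been optimized, so watch each new strain after rinsing.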